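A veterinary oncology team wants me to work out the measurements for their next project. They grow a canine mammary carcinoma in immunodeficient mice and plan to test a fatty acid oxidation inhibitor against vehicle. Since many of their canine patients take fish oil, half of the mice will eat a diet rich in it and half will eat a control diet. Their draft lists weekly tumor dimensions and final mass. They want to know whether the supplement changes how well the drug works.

A tumor's dimensions and mass come from everything inside it: living cancer cells, dead ones, stroma and fluid. They track efficacy only while that mixture stays similar across arms. In xenografts on a fish-oil-rich diet, inhibiting ACOX1 can clear cancer cells while the other contents apparently hold the volume. This project is close enough that I want to measure living cancer directly, although the evidence is sparse and may not carry over to a canine tumor.

First, I will put viable cancer burden in the protocol as the primary outcome. Calipers stay for allocation, growth curves and welfare limits, and all groups get the same treatment duration.

At harvest, I will photograph and weigh each tumor, cut it in two, drain it by one fixed routine and reweigh it, noting the loss as fluid. Full cross-sections will be fixed and embedded in paraffin with care, since responding tissue may be fragile.

Next, I need three or more evenly spaced levels stained for pan-keratin, vimentin and nuclei, with H&E alongside to show necrosis. I must confirm that the keratin antibody recognizes dog tissue.

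The scoring matters most. I will scan from edge to edge and use coded slides and fixed thresholds, because sampling only intact areas would hide cell loss. Debris can retain keratin, so a positive cell counts only if its nucleus is intact and it lies outside necrosis. Skin is excluded, and vimentin-positive, keratin-negative stroma gets its own tally.

For each mouse, burden = (viable cancer-cell area ÷ total tissue area) × drained weight. Total tissue includes necrosis and stroma but no tears or emptied cavities. I will report both factors, compare drug with vehicle within diets and test diet by drug on log burden.

Finally, I will compare automated and manual scores in every group, track lost tissue, and see whether composition explains any gap between burden and size.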